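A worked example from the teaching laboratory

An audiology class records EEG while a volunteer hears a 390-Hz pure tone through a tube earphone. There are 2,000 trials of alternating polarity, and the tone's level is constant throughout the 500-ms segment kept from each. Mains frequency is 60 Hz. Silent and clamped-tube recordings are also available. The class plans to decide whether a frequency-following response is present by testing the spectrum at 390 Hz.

A frequency-following response can appear at any frequency the stimulus contains. When a tone is sinusoidally amplitude-modulated, those frequencies include two sidebands, at the carrier plus and minus the modulation rate. A healthy listener may respond detectably at just one of them, so uncontaminated sidebands must then be tested too.

This class used a pure tone at a constant level. It has no sidebands, and the planned test at 390 Hz is correct.

1. Form a time-domain average for each polarity, then subtract them. Activity that follows the tone's waveform reverses with the stimulus, so subtraction retains it.

2. Take the Fourier transform of the 500-ms difference without padding. The segment holds exactly 195 cycles, and bins lie 2 Hz apart.

3. Estimate noise as the mean power of ten bins on each side of the target. These span 370 to 410 Hz and avoid the mains harmonics at 360 and 420 Hz.

4. Divide the power at 390 Hz by that estimate. If there is no response and the noise is locally flat, the quotient has an F(2, 40) distribution.

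5. Compare the quotient with 3.23, the critical value at 0.05. A single target needs no correction for multiple tests.

6. Process the controls in the same way, with matching epoch counts. Silent averages should pass about one time in twenty over many runs. A peak that survives clamping points to equipment leakage, which must be resolved first.

7. If the quotient exceeds the cutoff and the controls are satisfactory, report a response at 390 Hz. If it falls short, inspect the noise floor and the number of usable trials, and report that none was detected. This alone is no basis for diagnosing a hearing problem.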